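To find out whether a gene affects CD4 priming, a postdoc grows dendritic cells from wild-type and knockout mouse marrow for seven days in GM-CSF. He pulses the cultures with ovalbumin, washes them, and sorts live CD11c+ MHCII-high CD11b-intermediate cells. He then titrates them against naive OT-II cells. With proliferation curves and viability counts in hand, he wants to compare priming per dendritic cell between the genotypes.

Begin with what goes into a well. If N cells are plated and a fraction p barely prime, the number of effective presenters is approximately N × (1 − p). Equal sorted numbers give a fair comparison when p is negligible or equal between samples.

That condition can fail in mouse marrow grown with FLT3L. There, CD115+ CX3CR1+ DC precursors can fill about half of the MHCII-high cDC2 gate, taking up plenty of antigen while stimulating T cells weakly. Such cultures call for sorting CD115− CX3CR1− cells and resolving maturity with CD83.

These cells, however, were grown in GM-CSF, where the MHCII-high CD11b-intermediate gate holds almost exclusively mature DCs. Thus p is close to zero, and the effective number is simply N. His sort needs no further exclusion.

He should plot proliferation against DCs plated, review viability as usual, and compare genotypes using cultures from separate mice as replicates. If survival is similar and more knockout cells are consistently needed for the same response, he can conclude that they prime less well per cell.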